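One fitting window does not suit every gait signal

When you compute short-term divergence exponents (local dynamic stability) from walking data, the initial rapid rise in log divergence lasts very different times for different signals, even ones recorded together. In force-plate data from healthy adults on a treadmill, it ends after roughly 0.5–0.75 stride for vertical force, after 1.5–2 strides for side-to-side centre of pressure, and later still for fore-aft centre of pressure.

The usual fixed window of one step or one stride therefore measures different parts of each curve. A one-stride fit runs past the bend for vertical force and stops before it for both centre-of-pressure signals. The curves also fluctuate substantially, and the slope depends strongly on the window. Be alert whenever you apply one window to several signals, or borrow a window from a different kind of signal.

Why the timings differ is unknown. Slow drift of the walker along the belt possibly prolongs the fore-aft rise. Alternatively, the differences could come from the signals' different embedding delays.

A workable remedy is to set the window by magnitude instead of time: fit the line over 10–90% of the curve's maximal value. This is not known to be more reliable than a fixed window. It can be used with 150 unfiltered strides resampled to 200 points per stride, five embedding dimensions, and each signal's delay taken from its first mutual information minimum.

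You will need to define those limits precisely, because measurement units shift a logarithmic curve up or down. One untested way, and the first to try, is to take the rise from the curve's starting value to its maximum and fit between the first crossings of 10% and 90% of that rise. Report your definition and the length of curve you used.

The timings above apply to whole-body signals at preferred speed, with that processing. Do not assume that they, or the conventional windows, hold for other treadmills, trunk sensors, overground walking, patients or different processing.

Before analysing a full data set, run your own pipeline on a few participants and plot each signal's divergence curve until it levels off. Overlay the step, stride and 10–90% fits to see which part of the curve each covers.

Keep a fixed window only if it stays within the rapid rise for every signal you need and modest changes in its length barely alter the slope. Otherwise, or if you want the slope across each signal's rise, use the 10–90% fit or a window chosen for each signal, and report whether your condition effects hold under both that fit and the conventional one.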